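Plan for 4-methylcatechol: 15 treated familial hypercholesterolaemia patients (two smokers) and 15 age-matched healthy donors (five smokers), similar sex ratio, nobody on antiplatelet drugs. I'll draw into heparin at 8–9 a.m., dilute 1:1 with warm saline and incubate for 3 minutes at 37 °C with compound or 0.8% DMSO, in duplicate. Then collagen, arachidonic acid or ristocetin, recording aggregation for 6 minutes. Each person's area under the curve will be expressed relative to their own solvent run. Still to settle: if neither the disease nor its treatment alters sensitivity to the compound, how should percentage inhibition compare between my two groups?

My final number is a ratio of two runs from the same blood, so I'm looking for anything along the way that differs between groups and survives that division. The platelets are drawn at the same hour, into the same anticoagulant, and diluted alike. Differences in count, heparin effects and DMSO effects appear in both runs and should largely cancel.

The platelets do bring their donor's history, and I have five smokers among the donors against two among the patients. Smoking can increase reactivity, and a more strongly driven platelet may be harder to inhibit, which normalising would not entirely remove. But the excess is three people in fifteen, or 20%. Even if smoking shifted inhibition by a generous 15 percentage points, the group means would move apart by only about 3. To create a 10-point gap, it would need to shift each smoker by roughly 50 points, which is implausible.

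Next I follow the compound. Some will bind plasma proteins, some will enter red cells and may be methylated, and some will oxidise, leaving only part to act on platelets. Could the patients' extra lipoprotein take a larger share? 4-Methylcatechol is small and fairly polar, so I expect little partitioning into LDL, particularly in treated patients' blood diluted by half. The other losses have the same three minutes to act in both groups, with no evident reason to differ much.

Finally, the trigger produces a curve, and I divide its area by the solvent area. With nobody on antiplatelet drugs, all three triggers should give substantial solvent responses, so that denominator is sound.

I therefore expect percentage inhibition to be about the same in patients and donors for collagen, arachidonic acid and ristocetin, although it may differ considerably between triggers. The smoking imbalance should contribute a few points at most, and the comparison stands as planned.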